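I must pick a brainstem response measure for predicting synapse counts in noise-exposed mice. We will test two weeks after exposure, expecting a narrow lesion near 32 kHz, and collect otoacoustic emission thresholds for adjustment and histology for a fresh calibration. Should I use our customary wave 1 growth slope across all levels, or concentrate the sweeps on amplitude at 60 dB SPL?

Outer hair cell damage is the obvious concern, but the emission thresholds let me adjust for it. More interesting is that a slope includes responses to very strong inputs, which may obscure a deficit by drawing on distant sources. That is one possible reason why, with broad loss from aging or long-past noise, the 60 dB amplitude predicts counts better than slopes or the 80 dB amplitude.

That advantage belongs to widespread loss, however, and our lesion will be recent and focal. Under those conditions, lowering the level doesn't help, while the slope adjusted for emission threshold does modestly better than the loud tone alone. Predictions may still be rough, but I have no reason to switch. I'll record the customary full series and fit slope and emission threshold to our own counts.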